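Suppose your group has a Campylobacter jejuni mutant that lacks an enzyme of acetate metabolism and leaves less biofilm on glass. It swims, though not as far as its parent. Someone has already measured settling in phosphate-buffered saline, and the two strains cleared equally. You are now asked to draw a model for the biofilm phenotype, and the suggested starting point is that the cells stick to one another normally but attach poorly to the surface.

Your whole model depends on that settling result, so test it first. Cells with partly impaired flagella can clump normally in saline or plain broth yet lag in Mueller-Hinton broth containing 0.002% Tween-20. Stand both strains and an aflagellate control in each medium at room temperature, beginning at OD600 1.0. Sample the top at 24 hours, because by the second day the mutant may have caught up. Divide the fall in OD by the starting OD. If the mutant falls short, clumping belongs among your candidate explanations. This approach is only narrowly tested, so count flagella too.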